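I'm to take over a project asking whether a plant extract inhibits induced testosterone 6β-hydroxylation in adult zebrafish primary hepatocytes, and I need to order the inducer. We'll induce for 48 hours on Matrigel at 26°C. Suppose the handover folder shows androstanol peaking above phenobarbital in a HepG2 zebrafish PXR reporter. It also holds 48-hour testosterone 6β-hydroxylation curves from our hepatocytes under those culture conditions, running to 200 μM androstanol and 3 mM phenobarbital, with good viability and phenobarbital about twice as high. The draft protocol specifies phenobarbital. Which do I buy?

I'll buy phenobarbital and follow the draft. I want plenty of induced activity so that any inhibition by the extract is easy to see, and the folder already tells me which compound supplies it.

Choosing an inducer goes wrong when the height of a HepG2 reporter curve is taken to predict the height of the enzyme response in zebrafish hepatocytes. For this pair, the reporter locates the active concentrations reasonably well but puts the maxima in the wrong order. If it were all I had, I would need hepatocyte curves before ordering.

Here, those curves are in hand. They use my cells, my substrate, my culture conditions and my 48-hour exposure. The phenobarbital series reaches 3 mM, well past its midpoint of roughly 0.9 mM, and androstanol gets its full range too. The taller curve therefore means just what it appears to mean. No explanation of the reporter's different order would change my purchase, so there is nothing more to run first.

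I'll place the order today and write 3 mM phenobarbital into the plate map.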